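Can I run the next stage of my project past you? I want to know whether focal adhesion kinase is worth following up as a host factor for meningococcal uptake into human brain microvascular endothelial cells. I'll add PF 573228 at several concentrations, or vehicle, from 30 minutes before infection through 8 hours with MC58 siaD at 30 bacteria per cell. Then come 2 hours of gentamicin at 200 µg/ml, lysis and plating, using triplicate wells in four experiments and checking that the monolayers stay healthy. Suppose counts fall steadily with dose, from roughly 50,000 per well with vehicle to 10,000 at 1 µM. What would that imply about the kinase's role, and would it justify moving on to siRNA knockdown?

My first thought is that colony counts depend on the bacteria surviving as well as entering cells, and the inhibitor is present for the whole infection. Could it simply be suppressing the meningococci? To explain this result, it would have to cut the viable population about fivefold at 1 µM, which is roughly 0.5 µg/ml. That would be respectable antibiotic potency for a compound optimised against the ATP pocket of a mammalian kinase, and meningococci have no FAK. A modest growth delay could compound over eight hours, but I have no particular reason to expect one at this concentration. I think it unlikely, and plating the medium before adding gentamicin would cheaply confirm that.

Next I wonder about the host cells, since FAK inhibition can loosen attachment. I would need to lose most of the monolayer, or let gentamicin into most infected cells, to explain an 80% fall, and healthy monolayers argue against that. Other host kinases could contribute, but a steady decline up to 1 µM fits the range in which PF 573228 inhibits FAK in cells, and knockdown is the right independent test of the target.

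I would read the result as good evidence that FAK activity promotes uptake of this unencapsulated strain, with about 80% fewer viable intracellular bacteria at 1 µM. It also fits the known role of integrin signalling in meningococcal entry. Yes, I would move on to siRNA, confirming FAK depletion and counting total cell-associated bacteria alongside gentamicin survivors to separate attachment from entry.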